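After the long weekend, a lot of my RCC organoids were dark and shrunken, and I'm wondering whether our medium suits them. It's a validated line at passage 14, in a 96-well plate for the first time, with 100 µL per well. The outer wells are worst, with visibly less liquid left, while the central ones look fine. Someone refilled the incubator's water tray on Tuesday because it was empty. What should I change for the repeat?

Change the humidity and plate layout, and keep your medium. An empty water tray, depleted outer wells and healthy central ones point to evaporation, which concentrates salts until the organoids shrink and die.

For the repeat, use only the inner 60 wells and fill the outer 36 with 200 µL of sterile PBS or water. Raise the medium to 150 to 200 µL per well and change it every two to three days, including just before a weekend. Put the plate towards the back of the incubator, and have someone check the tray every Friday. For longer breaks, arrange a feed and stand the plate in a loosely lidded box with a dish of sterile water. If you need all 96 wells, use a plate with a fillable moat or a gas-permeable seal rated for low moisture loss.

Seed from an unaffected stock culture if you have one. Otherwise, pool the healthy central wells and give them a passage to recover. I'd discard the outer wells and exclude this plate's measurements, because even the centre may have been stressed. Check any other plates that shared the incubator, too.

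At the first feed, use a pipette to compare the volumes in a corner culture well and a central one. If they're within about 10% of each other and near what you added, evaporation is under control.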